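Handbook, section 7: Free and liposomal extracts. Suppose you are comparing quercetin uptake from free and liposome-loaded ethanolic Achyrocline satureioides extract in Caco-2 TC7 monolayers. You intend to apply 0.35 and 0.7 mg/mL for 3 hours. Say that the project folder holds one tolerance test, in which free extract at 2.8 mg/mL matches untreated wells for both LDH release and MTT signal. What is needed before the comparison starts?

In these cells, this extract can look harmless at a high, precipitating dose while doses four to eightfold lower damage membranes.

1. Measure 3-hour LDH release for both formulations across twofold dilutions spanning 0.044–2.8 mg/mL, with matched vehicle and lysis controls. MTT misses this early damage.
2. Compare cell-free absorbance at 370 nm before and after spinning, to estimate the free extract's precipitation.
3. Add each dilution and vehicle to equal lysate portions. If extract lowers LDH activity, use dye exclusion, since damage could be hidden.
4. Reading upward, keep only tested doses below the first exceeding 10% release.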